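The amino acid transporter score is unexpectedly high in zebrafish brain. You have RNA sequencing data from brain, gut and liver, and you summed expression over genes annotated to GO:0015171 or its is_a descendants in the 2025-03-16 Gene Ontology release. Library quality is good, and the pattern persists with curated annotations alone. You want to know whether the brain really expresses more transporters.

The gene set may contain glutamate receptors. This release wrongly files glutamate-gated ion channels (GO:0004970) beneath amino acid transporters, although glutamate only opens them. Stricter evidence filters cannot help, because the error lies between terms and the gene annotations are sound.

Read the definition of every term supplying genes, asking whether an amino acid crosses the membrane. Remove GO:0004970 with its descendants, and treat other misplaced branches likewise. Rebuild from direct annotations, keeping genes with separate, valid transport support. Then recalculate the score to see how much of the brain signal remains.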